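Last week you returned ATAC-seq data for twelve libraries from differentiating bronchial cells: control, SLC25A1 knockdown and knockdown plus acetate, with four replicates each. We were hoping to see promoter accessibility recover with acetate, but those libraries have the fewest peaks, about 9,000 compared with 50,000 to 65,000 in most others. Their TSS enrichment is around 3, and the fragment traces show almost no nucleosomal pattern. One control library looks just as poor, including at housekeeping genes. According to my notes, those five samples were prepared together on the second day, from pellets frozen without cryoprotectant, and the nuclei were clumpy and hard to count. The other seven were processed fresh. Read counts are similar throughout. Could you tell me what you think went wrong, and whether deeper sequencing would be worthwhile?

Freezing without cryoprotectant almost certainly damaged the nuclei, letting Tn5 cut disrupted chromatin indiscriminately. The equally poor control points to preparation, so acetate's effect remains untested. Deeper sequencing would mostly buy more background.

- Exclude those five libraries. You can still compare the three fresh controls with the four knockdowns.
- Repeat all three conditions fresh, balanced across preparation days, using Omni-ATAC with 50,000 nuclei and over 90% starting viability. If you must store cells, slow-freeze them in 10% DMSO, and don't reuse the remaining pellets.
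- Check for single, intact nuclei before tagmentation. If fresh preparations also clump, shorten the lysis and pass them through a 40 µm strainer.
- Look for a nucleosomal ladder, then sequence 1 to 2 million reads per library to confirm that TSS enrichment matches your good samples before going deeper.

Even with good libraries, acetate may not rescue, since it probably feeds a different acetyl-CoA pool from citrate in airway cells. Consider adding an arm with citrate plus expression of its uptake transporter, SLC13A5.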